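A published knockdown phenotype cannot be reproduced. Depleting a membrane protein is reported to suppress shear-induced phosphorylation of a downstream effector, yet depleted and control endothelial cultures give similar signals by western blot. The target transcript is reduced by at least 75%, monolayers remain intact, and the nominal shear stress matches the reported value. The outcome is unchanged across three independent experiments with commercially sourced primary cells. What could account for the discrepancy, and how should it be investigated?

My first suspicion is that enough protein remains to signal. A 75% fall in transcript can leave plenty of a stable membrane protein, and signaling often needs only a fraction of the normal amount. I would investigate in this order.

1. Measure the protein at the time of shear, by blot or surface flow cytometry. If it persists, wait 72 to 96 hours, transfect a second time or try another siRNA, aiming for about 90% loss.
2. Check that shear clearly raises phosphorylation in control cells. Without induction, there is nothing to suppress. Serum, growth supplements, medium changes and handling can all raise the baseline, so handle static controls identically and, if induction is weak, rest cells for a few hours in low serum. Lyse immediately with phosphatase inhibitors, and quantify against total effector within the blot's linear range.
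3. Test timing and stimulus strength. Depletion may delay the response or shift its threshold, which a single condition can miss. The same nominal shear can also conceal differences in onset, pulsatility and viscosity, so measure the actual flow and match the published waveform.
4. Compare the cells and medium. Vascular bed, donor, passage, coating, time at confluence and serum ligands can each determine whether a parallel pathway compensates. Ask the authors for their working protocol, and try their cell source or a second donor. If the target is a co-receptor, it may be needed only when ligand is scarce. In HUVECs, endoglin depletion blunts acute SMAD1/5 phosphorylation in 0.2% serum but not in 20%, where it instead raises the signal by 24 hours. Other proteins may differ, so compare both serum levels acutely and add a 24-hour run in rich medium.
5. Consider an off-target effect in the original study, especially if it used one siRNA without rescue. Run their reagent beside yours. If only theirs suppresses phosphorylation despite equal protein loss, that is the likely explanation, and an siRNA-resistant rescue construct can test it.

The quickest informative experiment is a control versus knockdown time course at 0, 5, 15, 30 and 60 minutes at the published serum concentration, blotting the target, phosphorylated effector and total effector from the same lysates. If that leaves the question open, use pooled CRISPR knockout. A normal response without the protein, under matched conditions in several donors, is good evidence that the requirement isn't general, and is worth reporting.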